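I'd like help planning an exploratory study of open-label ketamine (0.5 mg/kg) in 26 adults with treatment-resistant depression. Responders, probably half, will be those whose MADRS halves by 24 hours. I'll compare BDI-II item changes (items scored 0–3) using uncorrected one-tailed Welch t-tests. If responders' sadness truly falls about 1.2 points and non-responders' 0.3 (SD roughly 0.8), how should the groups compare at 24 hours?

Let's start with the signal. With about 13 people per group, we expect a 0.9-point difference with a standard error of 0.8 × √(2/13), or 0.31. That puts t near 2.9, against a one-tailed critical value of about 1.7.

Now suppose we reached a wrong answer despite tidy data. Could the four-level, skewed scores have fooled the test? They would have to distort it badly to explain that t value. Bounded scores allow no extreme outliers, and Welch's test behaves reasonably with similar group sizes and this much spread. An item on which almost nobody changes would be more troublesome, but sadness isn't one here.

Working further back, we reach the grouping itself. MADRS includes sadness, so we have selected responders partly on the symptom we then compare. That overlap is certain, and probably accounts for much of the gap. It leaves the difference real, but would mislead us if we claimed that ketamine specifically targets sadness. Finally, 21 uncorrected tests would yield about one false positive if every item were null, which matters for isolated borderline findings but little for an effect this large.

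So we should expect responders' sadness to fall about 0.9 points further, with a 95% interval of roughly 0.25 to 1.55 and a one-tailed p around 0.004 in a typical sample. Power is roughly 85–90%, so we will probably detect it. The plan suits an exploratory description of which self-reported symptoms accompany clinician-rated response.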